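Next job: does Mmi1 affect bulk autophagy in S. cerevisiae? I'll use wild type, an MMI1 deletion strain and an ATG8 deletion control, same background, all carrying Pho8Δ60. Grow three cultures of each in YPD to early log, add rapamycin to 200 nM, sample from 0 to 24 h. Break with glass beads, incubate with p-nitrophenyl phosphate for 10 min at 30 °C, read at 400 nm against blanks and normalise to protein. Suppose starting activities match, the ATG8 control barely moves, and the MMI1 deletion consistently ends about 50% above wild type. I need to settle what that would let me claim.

Let's trace the colour back. Pho8Δ60 becomes active when cytosol reaches the vacuole, so it records cumulative bulk delivery. Other phosphatases, notably Pho13, also cleave p-nitrophenyl phosphate, and lysates scatter light. But matched starting activities, blanks and a nearly flat ATG8 control leave little room for either to explain a 50% gap. Protein normalisation largely cancels differences in bead breakage.

Rapamycin also slows growth and translation, while YPD becomes depleted over 24 hours. Could that change reporter per unit protein? We would need about half as much again in the mutant, arising only after treatment. That is possible, but less likely than increased delivery, and the trace of solvent is shared by all strains.

Could a secondary mutation be responsible? It would have to raise induced autophagy substantially while leaving baseline unchanged. Nothing here points to one, and the shared background limits the risk. Restoring MMI1 would be the usual confirmation.

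We can claim that deleting MMI1 increases rapamycin-induced bulk autophagy, with about 50% higher Pho8Δ60 activity at the endpoint, consistent with Mmi1 restraining this response. We should keep “rapamycin-induced” in the claim, since we haven't tested nitrogen starvation or shown that Mmi1 acts directly on the autophagy machinery.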